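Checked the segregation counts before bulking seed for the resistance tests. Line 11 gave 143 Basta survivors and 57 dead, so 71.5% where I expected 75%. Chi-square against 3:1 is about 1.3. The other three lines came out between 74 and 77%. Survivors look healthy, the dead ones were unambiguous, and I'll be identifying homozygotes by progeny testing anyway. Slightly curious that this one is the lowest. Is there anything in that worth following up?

No, that's ordinary sampling variation. With 200 seedlings you expect 150 survivors with a standard deviation of about six, and you are seven short. A chi-square of 1.3 corresponds to a p value of about 0.25, so a true 3:1 line would miss by at least this much one time in four. Among four lines, you would more likely than not see one do it.

Go ahead and bulk line 11 with the others. The count fits a single insertion locus, and with such clear scoring I wouldn't spend time on a repeat sowing.

For the progeny test, about a third of the survivors should be homozygous. Harvesting 12 plants separately per line gives you a 99% chance of including at least one, and about four on average. Around 30 seedlings per family is enough to classify them, since a hemizygous parent has only about a 1 in 5,000 chance of giving 30 survivors out of 30. Include wild type in each batch to show that the Basta worked.

If you'd like null segregants as controls for the resistance tests, grow a few plants from the same seed lots without selection now and identify them by PCR, since the Basta kills the very plants you would want.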